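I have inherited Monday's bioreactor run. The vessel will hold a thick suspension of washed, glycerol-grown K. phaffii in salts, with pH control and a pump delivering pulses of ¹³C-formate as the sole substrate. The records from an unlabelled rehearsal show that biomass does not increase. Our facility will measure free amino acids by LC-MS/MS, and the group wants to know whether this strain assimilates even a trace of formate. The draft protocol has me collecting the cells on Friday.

Friday would make sense if label simply piled up, but I am measuring pools that are continually replaced. Formate supplies only one NADH when oxidised, and assimilating it takes ATP and reducing power. These cells will probably starve even with the pump running, and carbon from their unlabelled biomass will then dilute the pools. By day three most could be losing label, with methionine a possible exception. Neither pH control nor a different detector prevents that, and our methanol schedules are no guide because methanol supplies more energy.

So I will move the main harvest to Tuesday, at about 24 hours. I will also draw a 2-hour sample to see where label enters, and keep a late one to check for decline.

I need to know that the cells are still using the feed. At each top-up to 30 mM, about every eight hours, I will assay residual formate. I will subtract it from the concentration after the previous pulse, then divide by elapsed time and cell density. A sharp fall in that rate means harvesting straight away.

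I also need replicates and matching vessels on unlabelled formate. Every sample goes into 60% methanol at about −27 °C, followed by quick filtration and extraction in hot 75% ethanol.

For the analysis, I will correct for natural isotopes other than each metabolite's own carbons and express each isotopologue as a fraction of the summed areas. An ion qualifies only if its control agrees with theory within 5%. I will accept labelling when M+0 falls below the control by more than both that measured error and the replicate scatter. Serine and methionine come first, including fragments without the carboxyl carbon, since refixed ¹³CO₂ could explain label confined to that position.

The timing rests on sparse evidence and the starvation explanation is unconfirmed. My late sample will tell me how much this reactor culture actually loses.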